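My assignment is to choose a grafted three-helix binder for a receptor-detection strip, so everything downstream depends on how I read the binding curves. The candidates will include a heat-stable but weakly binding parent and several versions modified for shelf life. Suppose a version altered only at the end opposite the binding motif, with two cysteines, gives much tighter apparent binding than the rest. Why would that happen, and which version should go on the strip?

I know that one far-end disulfide in a three-helix graft can strengthen apparent binding over tenfold, beating motif-adjacent pairs even when the parent melts near 70°C. The reason is untested: tying the helices might favor the binding shape or, less likely, linked dimers might grip two sensor-bound receptors. So I cannot treat shelf-life changes as neutral. I'll compare single disulfides across the bundle, including the scaffold-only pair joining the motif helices' far ends, and titrate each gel-verified monomer against the parent. Winning won't explain the mechanism, but the tightest binder confirmed in solution goes on the strip.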